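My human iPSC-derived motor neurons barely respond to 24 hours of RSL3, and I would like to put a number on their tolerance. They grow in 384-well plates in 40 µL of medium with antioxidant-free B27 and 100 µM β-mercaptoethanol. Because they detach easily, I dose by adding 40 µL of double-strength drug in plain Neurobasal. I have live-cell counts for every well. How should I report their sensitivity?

Your equal-volume addition leaves 50 µM β-mercaptoethanol in every well. That thiol can blunt RSL3 even though the drug targets GPX4 itself and your B27 lacks antioxidants, so these counts cannot establish intrinsic tolerance. The evidence is limited and labs disagree, so test the effect in your human cells.

Look through the recipe for additional antioxidants, such as ascorbate. Then prepare two media differing only in β-mercaptoethanol, and assign sister wells to each. To avoid detachment, give both groups repeated gentle exchanges. Four 75% changes leave less than 1% of the original medium.

Make twofold RSL3 dilutions in the corresponding medium, covering 2 µM to less than 1 nM, and count again after 24 hours. Express each count as a percentage of vehicle in the same medium, after checking that removal has not itself cost you neurons. Include wells with 1 µM liproxstatin-1 to test whether any death is ferroptotic.

Report the EC50 without the thiol, together with the fold increase when it is present. If those cultures never drop to 50%, give that increase as a lower bound.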